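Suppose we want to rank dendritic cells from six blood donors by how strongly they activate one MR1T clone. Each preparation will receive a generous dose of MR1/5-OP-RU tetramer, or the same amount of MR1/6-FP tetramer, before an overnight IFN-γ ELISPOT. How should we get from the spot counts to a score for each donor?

Simply subtracting control counts could misrank the donors. Agonist wells contain background B plus a response A. Control wells contain B plus any 6-FP response F. Their difference, A − F, equals A only when F is zero.

MR1/6-FP is silent on coated plates, yet high doses given to dendritic cells can make F positive, something known only qualitatively, for a single clone. So measure F by titrating both tetramers with your clone and each donor's cells against reagent-free wells. Dilution isn't guaranteed to remove it. Rank donors at a matched, stimulating dose where F is undetectable for all six.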